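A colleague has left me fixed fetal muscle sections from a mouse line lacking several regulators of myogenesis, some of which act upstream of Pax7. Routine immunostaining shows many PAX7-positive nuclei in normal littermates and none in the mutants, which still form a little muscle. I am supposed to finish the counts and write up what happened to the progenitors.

First I must show that my stain can find progenitors in mutant muscle, perhaps at a younger age. They may simply make less PAX7, and littermates only prove that I can see normal amounts.

Before blocking, I will give sections 10 minutes in acetone at −20°C and let them air-dry for another 10. This has little evidence behind it, so I will try it with and without citrate, beside citrate-only and no-primary slides. Whatever shows real mutant nuclei best goes on both genotypes. For now I can write "undetected," but not "absent."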